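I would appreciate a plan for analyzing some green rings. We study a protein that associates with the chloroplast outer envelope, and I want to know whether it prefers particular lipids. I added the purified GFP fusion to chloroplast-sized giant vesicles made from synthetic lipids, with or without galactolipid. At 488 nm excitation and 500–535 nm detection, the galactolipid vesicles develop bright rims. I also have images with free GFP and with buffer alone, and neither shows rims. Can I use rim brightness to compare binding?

You can, and ordinary intensity analysis will do. A green outline is suspect around an actual chloroplast, because the organelle's own fluorescence can mimic envelope GFP at those wavelengths. There you would need a lifetime or spectrum before believing it. Your vesicles are built from synthetic lipids and contain no chloroplast pigments, so that source of light is absent.

Image each vesicle at its equator, holding protein concentration, incubation time, laser power and gain constant, and avoid saturated pixels. Choose single-walled vesicles of similar diameter. Take a radial intensity profile for each, and read the value at the membrane. Subtract the contribution of unbound protein, which you can estimate as the average of the levels just inside and just outside the rim.

Process the free GFP and buffer images in the same way to establish your baseline. Then compare corrected rim intensities between the two compositions, treating independent vesicle preparations as your replicates. If the galactolipid rims are consistently brighter, report that the fusion binds those membranes preferentially under your conditions.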